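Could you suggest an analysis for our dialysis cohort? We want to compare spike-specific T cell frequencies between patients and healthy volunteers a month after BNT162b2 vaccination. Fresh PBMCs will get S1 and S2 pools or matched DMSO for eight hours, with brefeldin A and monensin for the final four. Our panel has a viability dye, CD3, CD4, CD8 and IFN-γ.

Use standard gating. Bystanders such as MAIT, γδ T and NK cells dominate the IFN-γ+ population when spike stimulation lasts 24 hours, but you are stopping at eight, when the response comes from conventional T cells alone.

Select live CD3+ singlets, then find the IFN-γ+ percentage within the CD4 gate and within the CD8 gate. From each, take away the same person's DMSO value, obtained with identical gates. Your panel already covers all of this, so go ahead and compare those net frequencies between patients and volunteers.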